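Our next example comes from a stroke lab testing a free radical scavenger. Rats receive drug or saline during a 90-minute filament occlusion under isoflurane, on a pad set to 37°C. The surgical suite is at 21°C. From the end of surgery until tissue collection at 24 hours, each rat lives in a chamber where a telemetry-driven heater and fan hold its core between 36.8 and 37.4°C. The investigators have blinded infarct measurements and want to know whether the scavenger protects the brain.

The usual approach is to compare infarct volumes and call the experiment normothermic. Its flaw, in many labs, is that temperature control stops when the operation does. A rat waking from isoflurane cannot yet regulate its heat properly, and in an unheated cage it may slide to around 34.5°C within the hour. Saline animals cool too, so agreement between groups would not settle the matter.

But look at where these rats spend their recovery. They go straight into chambers that measure and regulate core temperature until the tissue is collected. The temperature of the surgical suite is irrelevant to them, and we know that they stayed near 37°C throughout.

So we proceed in the ordinary way. Correct each infarct volume for swelling, calculate the difference between group means, and report its 95% confidence interval, using Welch's method if the distributions are suitable. Report deaths, exclusions and recorded temperatures alongside it. If the treated infarcts are convincingly smaller, you may conclude that the scavenger protected at normal body temperature, without any further warming experiment.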